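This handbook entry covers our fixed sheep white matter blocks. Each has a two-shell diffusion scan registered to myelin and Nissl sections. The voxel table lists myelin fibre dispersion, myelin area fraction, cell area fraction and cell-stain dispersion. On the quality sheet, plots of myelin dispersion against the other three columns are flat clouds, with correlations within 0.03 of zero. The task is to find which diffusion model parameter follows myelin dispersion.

1. Read the quality sheet first. Where dispersed fibres are also poorly myelinated, a dispersion slope inherits a density effect and can mimic extra-axonal space replacing axons, so the metrics need a joint fit. Here dispersion is unrelated to the others, and adjustment would barely move its slope.
2. Compute each shell's l=0 mean and l=2 anisotropy, because these do not depend on fibre direction.
3. Regress them on centred myelin dispersion alone, as usual. The intercept supplies the baseline signal.
4. Multiply the slopes by dispersion's 0.1th to 99.9th percentile range to obtain the change Δy. Bootstrap voxels for its covariance C, so that noisy measures count less.
5. Perturb about 20,000 plausible parameter sets, swapping fractions in pairs to preserve their sum. This gives each candidate's derivative mean μ and covariance Σ at your baseline.
6. Score Δy ~ N(aμ, a²Σ + C), integrating over positive and negative a because the change size is unknown. Normalise across candidates.
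7. Compare the winner's predicted pattern with Δy, since even a poor match can rank first.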